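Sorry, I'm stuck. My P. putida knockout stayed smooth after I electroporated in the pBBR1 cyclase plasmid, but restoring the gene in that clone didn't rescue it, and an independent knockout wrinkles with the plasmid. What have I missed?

Your first clone probably has a second defect, since both results suggest the deletion isn't responsible. My first bet is a damaged plasmid, because electroporation may rearrange some pBBR1 cyclase constructs in P. putida, and costly overexpression favors broken copies. Otherwise, it has a chromosomal mutation affecting matrix production.

1. Move verified plasmid into the plasmid-free stock of that knockout by triparental mating, and compare about 50 exconjugants with the independent knockout after 48 hours. Wrinkling means you just picked a bad transformant, while uniformly smooth colonies point to the chromosome.
2. In parallel, recover the smooth clone's plasmid in E. coli, compare its digest with the original, and mate it into wild type. If that stays smooth, the plasmid is broken.
3. If the chromosome is responsible, retire the clone, or sequence it alongside its parent if you want the mutation.

Carry on with the independent knockout once its deletion is confirmed.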